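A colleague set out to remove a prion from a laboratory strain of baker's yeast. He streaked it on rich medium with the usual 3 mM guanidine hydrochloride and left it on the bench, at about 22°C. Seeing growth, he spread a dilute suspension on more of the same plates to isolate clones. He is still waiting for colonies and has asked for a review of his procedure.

Repeat the treatment in a 30°C incubator, provided the strain and experiment allow it. The usual concentration is mild there, whereas at bench temperature it can slow or block healthy wild type. His streak offered little assurance, because inhibition shows more strongly after dilution. The empty plates also say nothing about whether Hsp104 is required in the cold.

Should cooler growth be necessary, he must find his own dose, since existing plate observations are too limited to locate a temperature boundary. He should test diluted wild type and his strain at 0, 0.5, 1, 2 and 3 mM at the intended temperature, with a wild-type batch control at 30°C. After allowing for slow growers, he can calculate plating efficiency as dilution-corrected colonies with drug divided by those without.

The highest dose giving reliable single colonies then needs a curing test: passage a prion reporter on it and score without drug alongside untreated cells. Only dividing cells are cured, so he should not count his wait as treatment.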